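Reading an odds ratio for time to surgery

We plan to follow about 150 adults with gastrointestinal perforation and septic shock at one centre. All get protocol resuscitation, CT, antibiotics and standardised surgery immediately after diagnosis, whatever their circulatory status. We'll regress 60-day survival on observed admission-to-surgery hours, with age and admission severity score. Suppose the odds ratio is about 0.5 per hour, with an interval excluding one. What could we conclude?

I first ask why some patients would wait longer. If they were older or sicker, delay could take the blame for their prognosis. But age and admission severity are in the model, and surgery proceeds regardless of circulation, which removes the obvious route of holding unstable patients back for resuscitation. Leftover differences would have to be strong and track delay closely to mimic a halving of the odds every hour. Hard-to-diagnose perforations could contribute something, but are unlikely to explain it all, and conspicuously ill patients are often diagnosed sooner.

I also consider that late patients must survive long enough to reach theatre. That would flatter delay, so it could not create this result.

I would conclude that longer time to surgery is independently associated with lower 60-day survival, and that real harm from delayed source control is the likeliest explanation, though an observational study at one centre cannot prove it. Each additional hour goes with roughly half the odds of survival, so a patient at 80% would fall to about 67% after one hour and 50% after two. That supports prompt surgery, but I would apply the figure only within the observed delays and would not infer a safe cutoff.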